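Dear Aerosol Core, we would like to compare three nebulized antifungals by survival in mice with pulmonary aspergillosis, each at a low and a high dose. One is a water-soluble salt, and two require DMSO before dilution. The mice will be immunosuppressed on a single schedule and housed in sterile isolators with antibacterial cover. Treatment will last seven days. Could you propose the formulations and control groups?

Stray bacterial infection is what usually worries people with immunosuppressed mice, but your isolators and antibacterial cover address it.

We would concentrate on the mismatch in solubility. It invites a design in which everything receives the solvent that only part of the panel needs. However, an ingredient can be evenly distributed without being even in its consequences. It may help or hinder a particular drug at a particular dose, while animals given vehicle alone look unremarkable.

Your salt would be the one exposed needlessly, and it could be misranked. Water-soluble silver antimicrobials seem to forfeit most of their high-dose survival benefit in mouse bacterial pneumonia when inhaled in 10% DMSO. That evidence is slight and lacks an explanation, so we cannot say whether antifungals will shift, or which way.

We therefore wouldn't count on a common DMSO vehicle cancelling out until it has been checked. We propose sterile water for the salt at both doses. The other two would share the lowest DMSO percentage that keeps their high doses dissolved, and each vehicle would have its own concurrent infected sham.

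Please also budget for two bridging groups receiving the salt in the DMSO vehicle, giving priority to the high dose. We will compare its benefit over the matching sham between vehicles. A nonsignificant difference in small groups won't settle the matter, so we will rank all three drugs together only if the confidence intervals rule out a meaningful interaction.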